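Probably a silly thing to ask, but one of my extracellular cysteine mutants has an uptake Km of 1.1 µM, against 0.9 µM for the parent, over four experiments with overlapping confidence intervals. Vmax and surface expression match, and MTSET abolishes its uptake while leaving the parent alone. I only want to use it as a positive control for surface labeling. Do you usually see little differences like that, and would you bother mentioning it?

Yes, differences that small are routine, and your mutant sounds like a good positive control. A Km of 1.1 versus 0.9 µM is well within the usual variation between uptake experiments, and even a real shift of that size wouldn't matter for labeling. Matching Vmax and surface expression show that the protein traffics and works normally, while the MTSET result shows that the introduced cysteine is accessible from outside.

I'd give both Km values with their confidence intervals and write something like, "The mutant showed uptake kinetics and surface expression similar to the parent, and MTSET abolished uptake only in the mutant." It needs no further discussion or repeats.

Go ahead with the labeling, running the parent alongside as the negative control. If you use a bulkier reagent such as MTSEA-biotin, that first comparison will also confirm that it can reach the site. Make MTS solutions just before use, and keep reducing agents out of the lysis and wash buffers, since they remove the disulfide-linked label.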